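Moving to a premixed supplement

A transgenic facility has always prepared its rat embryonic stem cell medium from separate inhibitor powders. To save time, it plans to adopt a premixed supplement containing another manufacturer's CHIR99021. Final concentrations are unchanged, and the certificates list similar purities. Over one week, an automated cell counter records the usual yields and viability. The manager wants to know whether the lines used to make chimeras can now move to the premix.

A cell counter cannot settle this question. With some CHIR99021, rat ES cells multiply normally while their aneuploid fraction doubles or more in roughly three passages, despite comparable labelled purity. The evidence covers few products, so each needs its own test.

Hold the production lines in the established medium. Divide a karyotyped culture between that medium and the premix, passage both at least three times, and G-band about 55 metaphases apiece. Adopt the premix only when its euploid fraction is high enough for injection and the 95% interval for the difference rules out a loss the facility could not accept.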